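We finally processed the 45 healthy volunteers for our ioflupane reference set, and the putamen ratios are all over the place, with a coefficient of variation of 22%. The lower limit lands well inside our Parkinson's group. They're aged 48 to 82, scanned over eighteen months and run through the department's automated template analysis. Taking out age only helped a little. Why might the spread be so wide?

I suspect processing variation on top of real biology, since healthy specific binding ratios often vary by 15 to 20% anyway.

- Misregistration or a poorly placed reference region is likeliest. Inspect all overlays, extremes first, and redo failures manually.
- Camera or protocol changes can shift ratios. Plot age-adjusted values against date, radius and injection delay, then reconstruct everything identically.
- Head size adds spread if the software averages a fixed number of hottest voxels after affine registration, because small heads get oversized striata and read high. Plot against sex and DET, the native-to-template affine determinant. If ratios rise with DET, multiply the voxel count by DET^0.6 in volunteers and patients alike, then rederive limits.
- A few volunteers may have interfering medication or prodromal disease. Review low outliers, but exclude only on independent grounds.

If the spread survives, calculate limits on log-transformed ratios, since skew drags mean minus two SD too low, and add putamen-to-caudate ratios, which cancel much of the shared variation.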